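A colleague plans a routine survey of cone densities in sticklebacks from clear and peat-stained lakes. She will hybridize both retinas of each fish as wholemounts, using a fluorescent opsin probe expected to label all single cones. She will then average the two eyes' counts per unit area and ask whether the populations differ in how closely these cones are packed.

A cone enters a fluorescence count only if it both stays in the tissue and gives a detectable signal. In the anemonefish Amphiprion akindynos, such counts generally run lower, and vary more, than morphological counts from unhybridized retinas. We cannot assume the same of sticklebacks, but averaging two identically processed eyes would not expose a shared undercount.

The second eye would be more useful as a reference. For the first few fish from each lake, she should fix it and omit hybridization. In the probed eye, she should score single cones twice per field, by fluorescence and by brightfield, across good and patchy labelling. She should then compare equivalent locations in the reference eye, with areas adjusted for shrinkage.

Low brightfield numbers would indicate likely cell loss, making unhybridized retinas the basis for the survey. Low fluorescence alone would implicate detection, so she could improve labelling or count in brightfield. Matching numbers would justify using this probe's densities. I recommend completing this paired check before she processes the remaining fish.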